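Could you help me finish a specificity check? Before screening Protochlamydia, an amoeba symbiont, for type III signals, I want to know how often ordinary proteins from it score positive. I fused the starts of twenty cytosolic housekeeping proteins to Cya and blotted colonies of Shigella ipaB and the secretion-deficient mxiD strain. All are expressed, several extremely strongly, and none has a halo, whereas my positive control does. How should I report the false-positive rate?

Assay all twenty in broth first, because colonies can conceal secretion and make your rate look too low. Blot cells and 25-fold concentrated medium from both strains for Cya, confirming each time that cAMP receptor protein stays cellular and ipaB exports IpaD.

Your strongest expressers may leave traces in the medium, and counting those would inflate the rate. Instead, compute (S/c)/(S/c + P), with S and P the unsaturated medium and cell intensities and c their ratio of culture volumes loaded. No threshold is established, so count clear, ipaB-only shares by comparison with known secreted and non-secreted fusions.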